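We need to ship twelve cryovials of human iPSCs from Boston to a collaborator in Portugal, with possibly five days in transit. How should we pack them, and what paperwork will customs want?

Use a liquid nitrogen dry shipper with at least ten days' hold time, ideally through a specialist courier such as Cryoport or World Courier. Charge it for 24 hours, pour off free liquid, and pack the vials in cryogenic-rated secondary containment with absorbent and a temperature logger. The cheaper alternative is about 20 kg of dry ice in a thick, vented box, with replenishment arranged and UN1845, Class 9 and net weight labelling.

Have your safety office confirm classification. Uninfected iPSCs are generally exempt, while potentially infectious material travels as UN3373.

Customs will want a pro forma invoice with a description, realistic value, tariff code and the recipient's EORI number, plus the air waybill and packing list. Include a signed declaration that the cells are noninfectious, human and for research only. Have your collaborator's broker confirm beforehand whether Portuguese health authorisation is needed, and mention any serum in the freezing medium, which can trigger animal product rules. Your institution should also clear the MTA, donor consent and US export requirements.

Ship on a Monday, avoiding holidays in both countries, and keep backup vials of every line.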